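If nematodes respond equally to glucose and its unmetabolised mirror image, a hasty reader blames osmolarity. Yet the mirror form can act where sorbitol, an unrelated solute, does nothing. Subtracting it erases a real sugar response.

Similarly, a fungus with a copper-repressed gene seems to have its own control in the mouse brain, where the gene stays on. But fungal numbers can fall there too, probably through overexpression, making the loss in the lung look modest. Both controls already contain some of the effect being sought.

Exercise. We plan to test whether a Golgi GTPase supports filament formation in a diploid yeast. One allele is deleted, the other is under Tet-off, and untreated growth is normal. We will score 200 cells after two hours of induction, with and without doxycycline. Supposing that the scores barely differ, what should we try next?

Solution. The reference has itself been altered, and any change it shares with the treatment cancels. Like worms fed mirror-image sugar, the untreated yeast may already show the response, having lost an allele and native regulation. If it filaments poorly to begin with, doxycycline has little left to remove, and an important gene looks dispensable.

A promoter-replacement strain can be a partial loss-of-function mutant even with normal growth and RNA. Before raising the dose, integrate a copy of the gene with about 1 kb of each native flank. Score this add-back, the conditional strain and the wild-type parent together, with and without doxycycline. If untreated conditional cells filament less than the parent and the add-back restores them, the gene contributes, however little repression adds.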